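In at least one leaf-cutter ant species, with workers spanning about thirtyfold in mass, large workers bite force-sensor plates at narrower opening angles than small ones, on average. Force depends on this angle. Correcting with a fitted optimum angle for each size class raises the force-mass exponent, already above isometry, by about 0.05 compared with no angle correction. It is tempting to trust a single correction, whether its optimum is shared or size-specific, but the choice can bias the exponent. A correction raises the exponent when it assigns larger animals a smaller fraction of their peak force, and lowers it in the opposite case.

**Do small animals really peak at wider angles?**

The fitted peak moves from about 65° in small workers to 50° in large ones, but a true shift is unproven. Fitted peaks can fall below the smallest measurable gape. Small animals might instead have higher muscle stress, fuller activation or a broader force-length curve. Fitting only the optimum can turn those differences into an apparent shift.

**What should I do by default?**

Standardise forces for sensor misalignment, sensor leverage and bite position. Unless you measured each animal's peak directly, divide each force by the modelled fraction of peak force at its angle, then refit against mass. In these ants, doing so with size-specific optima reduces scatter and leaves no detectable dependence on angle. Those gains do not validate the optima, since a shared curve might produce them too.

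**How do I fit size-specific optima?**

One workable recipe, not known to beat a shared optimum, builds each size class around an anatomically scanned specimen. Use at least eight animals within about 25% of its mass. Model muscle stress as σmax·exp[−β(1−L/Lopt)²], and fit the angle where fibre length L reaches its optimum, Lopt. For *Atta* leaf-cutters, fix peak stress σmax at 1.16 MPa and curve shape β at 5.34, values borrowed from one species' largest workers.

**Does this apply to my animals?**

The force-mass relationship is similar across colonies of these ants. For other species or growing animals, use suitable muscle parameters and assume neither a fixed nor a shifting optimum.

**Which exponent should I report?**

Refit your existing bites with a shared optimum, with size-specific optima, and with a shared optimum plus size-dependent stress or curve shape. Compare exponents and errors on held-out bites. If the exponents agree, or one model predicts clearly better with its peaks inside your sampled angles, report one exponent from the simplest model that predicts best. Otherwise, report the range, and measure small and large animals on both sides of the peak before claiming a shift.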